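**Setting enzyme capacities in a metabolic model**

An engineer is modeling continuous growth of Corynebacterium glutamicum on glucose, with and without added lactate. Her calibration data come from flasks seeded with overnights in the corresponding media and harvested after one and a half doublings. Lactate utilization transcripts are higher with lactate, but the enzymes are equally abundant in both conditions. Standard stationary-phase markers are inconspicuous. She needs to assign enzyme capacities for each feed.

Do not assign equal capacities yet. Starting density divided by harvest density shows that about 35% of this biomass came from the overnights. The glucose-only overnight can produce lactate itself and may finish with more utilization enzyme than the supplemented one. Its descendants would inherit that enzyme, inflating the model's control capacity. Matched media and inconspicuous markers do not exclude this possibility.

Check by measuring the enzymes in each inoculum. If the control holds C times its steady level, calibrate on cultures kept exponential for at least log2[(C − 1)/0.1] doublings.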